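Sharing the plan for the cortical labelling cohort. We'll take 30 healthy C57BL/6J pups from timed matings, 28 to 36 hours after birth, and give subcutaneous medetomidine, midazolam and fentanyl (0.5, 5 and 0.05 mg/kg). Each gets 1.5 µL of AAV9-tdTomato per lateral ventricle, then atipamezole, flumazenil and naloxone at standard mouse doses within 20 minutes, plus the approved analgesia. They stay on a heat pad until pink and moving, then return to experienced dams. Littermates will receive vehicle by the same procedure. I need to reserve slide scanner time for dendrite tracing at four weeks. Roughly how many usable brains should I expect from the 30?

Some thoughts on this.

For routine neonatal ventricular injections I would expect most pups to survive and perhaps 24 of 30 to be usable. The volume is ordinary, experienced dams reduce rejection, and four weeks is ample for expression. Injection on the second day may shift some AAV9 labelling towards astrocytes, but should still label cortical neurons. Traceability will depend on titre and promoter, which I do not know.

The anaesthetic worries me more. These are adult doses given to animals with immature liver metabolism and renal clearance. Besides immobilising the pup, the mixture depresses breathing, circulation and heat production, and can suppress suckling. The antagonists displace the drugs without removing them, and naloxone and flumazenil are short acting. Their clearance may also be slower in neonates, but I cannot assume their protection will outlast the sedatives.

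A pup could therefore look pink and mobile on the pad, then become sedated again in the nest. At this age it has little reserve, so missed feeds lead to cooling, further slowing of drug clearance, and death or cannibalism. Good mothering cannot rescue a pup that does not suckle. Naloxone also reverses fentanyl analgesia, although the separate analgesia should cover that if it is not an opioid. Vehicle littermates share all these exposures, so they would help identify procedural losses without preventing them.

I would provisionally budget for about 15 usable brains as written. That is a rough judgement, and much heavier losses are possible. I am more confident that early recovery could mislead than I am about the number.

Before committing the cohort or confirming the scanner booking, I would ask the veterinarian to approve brief isoflurane instead, then pilot one litter, following milk spots, weight and survival for 72 hours. If those pups thrive, I would reserve time for about 24 brains.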